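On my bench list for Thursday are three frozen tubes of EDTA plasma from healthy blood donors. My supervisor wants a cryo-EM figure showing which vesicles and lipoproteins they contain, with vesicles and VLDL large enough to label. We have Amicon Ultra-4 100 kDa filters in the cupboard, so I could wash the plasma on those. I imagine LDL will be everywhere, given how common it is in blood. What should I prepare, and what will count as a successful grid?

I need to drop my picture of a field full of neat LDL. Plasma like mine, washed on that filter, looks highly granular. VLDL shows up, along with a few small vesicles, while LDL is indistinct. The basis is only a modest amount of looking at micrographs, but I will plan around it. Leftover protein probably hides the LDL, though crowding or particle losses could also explain it. I won't throw out a filter-washed grid just for that appearance.

My figure needs a clear background, and size exclusion chromatography provides one. I want plasma from blood spun twice at 2500 × g for 15 minutes at 20°C, then filtered at 800 nm. I will put 0.5 mL on a 35 nm qEVoriginal Gen 2 column in DPBS, wait for 2.9 mL to run through and take four 0.4 mL fractions.

Vesicles and VLDL come off together. The column is supposed to strip out LDL, so my legend will say nothing about its abundance. On Thursday I will freeze fraction two from each donor.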